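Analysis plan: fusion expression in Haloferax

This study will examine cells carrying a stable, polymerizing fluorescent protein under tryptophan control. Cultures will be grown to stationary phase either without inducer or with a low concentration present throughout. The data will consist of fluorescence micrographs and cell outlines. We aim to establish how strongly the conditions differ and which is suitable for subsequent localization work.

Primary outcomes will be focus intensity above background, size and number per cell, acquired with shared, nonsaturating settings. The focus-positive fraction will be secondary, because stationary-phase leakage can equalize it. We expect multiple small uninduced foci at roughly one tenth the brightness of single induced foci.

Cultures will be imaged 0, 6, 12 and 18 hours into regrowth. Uninduced foci should resolve by about 12 hours. Persistent bright foci, possible even under mild continuous induction, will be classed as probable aggregates and prompt reduced induction. These provisional expectations derive from one fusion and will be checked against ours.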